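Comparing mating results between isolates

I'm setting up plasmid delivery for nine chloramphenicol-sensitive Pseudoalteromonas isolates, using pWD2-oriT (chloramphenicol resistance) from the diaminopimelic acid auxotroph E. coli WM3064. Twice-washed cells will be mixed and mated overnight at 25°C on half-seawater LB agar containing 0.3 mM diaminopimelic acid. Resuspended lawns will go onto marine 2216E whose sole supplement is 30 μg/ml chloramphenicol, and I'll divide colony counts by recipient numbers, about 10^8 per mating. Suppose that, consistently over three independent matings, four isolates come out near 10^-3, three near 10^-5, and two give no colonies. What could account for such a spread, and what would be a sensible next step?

A colony tells me that something grew on chloramphenicol without added diaminopimelic acid, so what would I see with no transfer at all? The donor is resistant, but it cannot build its wall without that supplement. The peptone and yeast extract in 2216E won't rescue it, and diluted carryover could support only a few divisions, far short of a colony.

Could the recipients be spontaneous mutants? At a rough frequency of 10^-8 to 10^-7, I would see about one to ten per mating. My lower group gives around 1,000 colonies and my upper group 100,000, so background would have to be at least a hundredfold higher to matter. That is unlikely in sensitive isolates, and the two blank isolates also argue against general donor breakthrough.

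I would read the spread as real differences in plasmid transfer and establishment. Restriction or other defence systems are leading candidates, along with surface differences, killing of the donor, incompatible resident plasmids, and poor replication or marker expression. The blanks mean below roughly 10^-8 if I plated everything.

Next I would restreak a few colonies per isolate and confirm the plasmid by PCR, with donor-only and recipient-only plates alongside. I would proceed with the seven successful isolates, favouring the best four. For the other two, I would check donor survival, vary the mating ratio and time, and try another replicon.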